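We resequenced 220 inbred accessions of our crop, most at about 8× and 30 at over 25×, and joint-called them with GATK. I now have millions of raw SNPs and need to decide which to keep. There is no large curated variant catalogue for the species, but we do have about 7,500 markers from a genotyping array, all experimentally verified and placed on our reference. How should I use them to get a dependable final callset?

Use them for variant quality score recalibration (VQSR), but first remove the markers that are poorly called in your own data.

Verification shows that a polymorphism exists. Your reads may still map ambiguously or show strand bias there, and VQSR learns from the annotations those reads produce. Moreover, a 99.9% tranche lowers the score cutoff until all but 0.1% of truth sites pass. If even a few percent look like artifacts, many likely false SNPs will pass with them.

1. Extract the marker records from your raw joint calls, keeping their annotations.
2. Remove any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Check these cutoffs against your distributions and count the survivors.
3. Give VariantRecalibrator only the survivors, as both training and truth. The prior is Q = −10 log10(1 − p), or about 13 for 95% confidence.
4. Recalibrate the raw callset, starting with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
5. Apply the model at 99.9% sensitivity.

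The evidence for this approach is limited and indirect, so check it. Make two more callsets, one by plain hard filtering and one by VQSR with all the markers. Set aside SNPs shared by all three, since they hide the differences. From your 30 deep samples, build a benchmark of hard-filtered SNPs with no missing calls, a minor allele count of at least two and heterozygosity of at most 20%.

Each method's remaining SNPs should reproduce the benchmark's principal component clusters and approach its linkage disequilibrium decay, although a hard-filtered benchmark is not independent truth. Blurred clusters or faster decay suggest noise and call for a stricter tranche. If your accessions are extremely divergent, plain hard filtering may serve just as well.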